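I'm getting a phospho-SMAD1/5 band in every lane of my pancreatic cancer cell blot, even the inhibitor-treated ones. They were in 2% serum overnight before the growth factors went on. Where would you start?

I'd start with which inhibitor you used, because my best bet is basal BMP signalling from the serum or the cells themselves. ALK5 inhibitors such as SB-431542 won't remove that, whereas LDN-193189 should.

1. For basal signalling, wash twice and starve overnight in 0 to 0.2% serum. Even 2% can supply enough BMP, and pancreatic lines often make their own. Avoid a fresh serum feed just before harvest.
2. If you used a BMP receptor inhibitor, the block may be incomplete. Try a fresh aliquot of LDN-193189 at 0.5 to 1 µM, added an hour before the ligand and kept in throughout.
3. If the band is equally strong everywhere, it may be nonspecific. Check that it runs at about 55 to 60 kDa, shorten the exposure and dilute the primary further.

One gel should separate these. Run 2% serum, starved, starved plus LDN-193189, BMP4 at 20 ng/ml for an hour, and BMP4 plus LDN-193189. A band that fades with starvation points to serum, while one that fades only with the drug points to the cells' own BMP. If BMP4 induction survives the drug, replace your stock. If the drug blocks induction but the background band stays, try another antibody clone, with SMAD1/5 knockdown as the final check.

If a band remains only in TGF-β-treated lanes, LDN-193189 may be working, as it can block that response only partly. Try adding 0.125 to 0.25 µM SB-431542 to 1 µM LDN-193189, titrating in your line so that phospho-SMAD2 is preserved.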